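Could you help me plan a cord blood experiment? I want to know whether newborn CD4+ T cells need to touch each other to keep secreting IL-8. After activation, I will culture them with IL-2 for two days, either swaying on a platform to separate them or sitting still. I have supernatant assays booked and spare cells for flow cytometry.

Use those spare cells to measure activation first. Swaying may itself reduce CD25 and ICAM-1 despite the IL-2, so less IL-8 could reflect less activated cells. Split each cord's cells into identical plates and stain at the split and at harvest. Compute log2(moving intensity/still intensity) across live singlets, anticipating values below zero. Evidence is mixed and may not carry over to cord blood, so this check matters. If the markers drop, the secretion gap combines agitation, activation and contact. Add still wells with anti-LFA-1 before claiming that secretion requires touching.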